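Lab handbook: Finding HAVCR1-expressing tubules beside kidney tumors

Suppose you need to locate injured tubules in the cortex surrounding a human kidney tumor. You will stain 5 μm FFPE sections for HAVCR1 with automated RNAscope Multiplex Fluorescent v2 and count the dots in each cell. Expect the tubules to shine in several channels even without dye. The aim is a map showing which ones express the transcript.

1. Inspect an unbleached, stained section. If the dots are already distinct, you need no bleach.
2. Otherwise, run through hybridization and AMP1–3 first. This matters most, because bleaching during pretreatment gives inferior staining. Support for that is only anecdotal, and the mechanism is unresolved.
3. Rinse briefly in PBS and set the slides flat in a clear dish, so that light reaches the tissue.
4. Cover with 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS, and leave on a white lightbox for 30 minutes to fade the autofluorescence.
5. Wash thoroughly in sterile deionized water and wash buffer before starting HRP and fluorophore development, since the bleach can ruin dyes. Tumor sections handled this way give machine-countable dots.
6. Verify the procedure in cortex, as the share of signal retained is unknown. Compare neighboring bleached and unbleached sections probed for POLR2A and dapB at matched settings. Subtract dapB counts from POLR2A counts to allow for false dots.
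7. If counts drop, try less time after AMP3 and compare again. Adopt a duration that keeps counts, lowers background and gives a clean dapB slide.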